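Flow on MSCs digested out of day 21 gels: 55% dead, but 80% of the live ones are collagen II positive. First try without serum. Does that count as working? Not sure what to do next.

It's encouraging, but I wouldn't call it working yet. Only 36% of the recovered cells are both alive and positive, and neither number necessarily reflects what was in the gel.

My best bet is that the digestion caused much of the death, since freeing cells after three weeks in a gel is harsh. The quickest test is calcein and ethidium staining on a slice of undigested gel. If it's mostly green, fix the harvest: mince finely, use about 1 to 2 mg/mL collagenase II in medium with BSA, and collect released cells every 30 minutes so they don't sit in enzyme. For alginate, dissolve the gel in citrate first, and for agarose, use agarase.

If it's red throughout, they died in culture or at encapsulation. Serum-free is standard for chondrogenesis, so check the recipe before adding serum back: high glucose DMEM, ITS+ with albumin, pyruvate, 40 µg/mL proline, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone and fresh 10 ng/mL TGF-β3. Marrow MSCs expanded without serum can die in agarose even in an ITS medium that suits pellets. If that's your setup, try gels with and without 5% of your defined expansion medium throughout induction. That's a starting dose for SPE-IV, and the protective ingredient is unknown, so titrate other media and check differentiation too. A red core with a green rim points to nutrient limitation, so use gels under 2 mm thick and more medium.

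The 80% also needs backing up. Collagen II is secreted, and collagenase strips it away, so flow mostly sees intracellular protein or leftover fragments. Total collagen II also includes the IIA form, so stain for cartilage-specific procollagen IIB if you can. Use a fixable viability dye before permeabilizing, and set the gate on uninduced MSCs given the same digestion. Safranin O and collagen II staining on sections, plus GAG per DNA, will tell you whether they're building matrix, so put any remaining gels toward those.

For the next run, do live/dead on days 1, 10 and 21, and include gels without TGF-β, gels in your previous medium and pellets as a positive control for differentiation. Death on day 1 implicates encapsulation, while a later decline only without serum implicates the medium. If intact gels are around 70 to 80% viable with collagen II in the matrix, I'd count that as working and drop the flow. In agarose, collagen II can still be intracellular at day 21, so absent matrix alone doesn't mean differentiation failed.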